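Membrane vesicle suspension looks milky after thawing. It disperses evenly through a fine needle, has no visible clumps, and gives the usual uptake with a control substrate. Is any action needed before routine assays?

No action is needed, so go ahead with your assays. Membrane vesicles scatter light, and a concentrated suspension normally looks milky. Even dispersal and the usual control uptake show that yours has thawed well.

Keep it on ice and mix gently before pipetting so each replicate gets the same amount of protein. Use the thawed aliquot that day, since refreezing can reduce transport, and include your usual control and blank.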